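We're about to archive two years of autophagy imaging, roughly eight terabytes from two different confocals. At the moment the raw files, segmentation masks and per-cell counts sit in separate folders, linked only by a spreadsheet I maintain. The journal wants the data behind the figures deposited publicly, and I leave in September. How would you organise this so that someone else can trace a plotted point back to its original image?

Replace the spreadsheet with a manifest that travels with the data, and give every image a permanent ID. Leave the raw files unchanged, since renaming can break multi-file datasets, and make a second copy before reorganising anything.

The manifest should be a CSV with one row per image, giving its ID, relative path, series number within the file, microscope, experiment, biological replicate, treatment, mask path and checksum. Every row of counts then needs the image ID and the cell's label number in the mask. Finally, give each figure panel a source table linking plotted points to those cells, including exclusions. Have a script check for missing files and duplicate IDs.

Group everything by experiment, with subfolders for raw images, masks and measurements. Include the analysis code, software versions and a short README. Add OME-TIFF copies of the published images so that nobody needs either vendor's software, and check that pixel sizes survive conversion.

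Deposit the data behind the figures in the BioImage Archive, starting now because large uploads take time. Zenodo suits the code and tables. Keep the full eight terabytes on backed-up institutional storage owned by your PI, as your account may expire.

By July, ask a colleague to trace three plotted points to their cells without your help. Wherever they get stuck is what needs documenting.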